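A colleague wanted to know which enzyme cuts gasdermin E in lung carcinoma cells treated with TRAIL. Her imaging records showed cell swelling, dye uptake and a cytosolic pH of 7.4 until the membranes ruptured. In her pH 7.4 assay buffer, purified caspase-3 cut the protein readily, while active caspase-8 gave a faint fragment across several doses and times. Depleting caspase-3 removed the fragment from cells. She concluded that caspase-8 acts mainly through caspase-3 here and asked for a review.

Her conclusion stands. A standard buffer can mislead when cells acidify, because caspase-8 cuts gasdermin E markedly better at pH 6.5, at the Asp270 site that caspase-3 also uses. On limited evidence, it appears to bypass caspase-3 in such cells. An assay should therefore span the pH range the cells reach before anyone calls an enzyme's action indirect. Her cells held at 7.4 until rupture, so her buffer already matched them. She should report caspase-3 as the main route, state the stimulus and pH, and proceed without an acidic series.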